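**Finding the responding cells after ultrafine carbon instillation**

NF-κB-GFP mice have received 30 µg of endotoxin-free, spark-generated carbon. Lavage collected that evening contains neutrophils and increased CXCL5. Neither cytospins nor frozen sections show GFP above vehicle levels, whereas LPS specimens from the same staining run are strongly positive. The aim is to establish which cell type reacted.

**Likely cause:** Mild activation may fall below the stain's detection limit in every cell type. LPS controls cannot establish sensitivity to weak responses.

**Remedy:** Treat the staining as inconclusive. Purify type II cells and neutrophil-free macrophages near the transcriptional peak, adding earlier macrophage samples. Quantify Cxcl1, Cxcl2, Cxcl5, Tnf, Nfkbia and Nfkbiz by qPCR against Actb and Hprt. Compare each fraction with its time-matched vehicle counterpart across at least four independent isolations. Score it as responsive when several transcripts increase consistently, even with no reporter signal.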